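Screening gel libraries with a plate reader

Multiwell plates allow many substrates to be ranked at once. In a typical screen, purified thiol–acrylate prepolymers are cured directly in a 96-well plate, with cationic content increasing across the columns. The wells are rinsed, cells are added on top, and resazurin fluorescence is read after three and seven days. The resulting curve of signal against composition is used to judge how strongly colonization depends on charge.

The usual first move is to subtract blanks and fit the curve. Yet a steep rise may mostly reflect incomplete cleaning. Briefly rinsed gels probably retain residues that impede cells at low charge but matter little at high charge. Purification after curing can flatten even a roughly tenfold rise.

Prepare three matching plates for one seeding date. Dialyze the gels in one by submerging it in a large water bath for several days, with daily changes, since a single well holds little liquid. Treat this plate and an undialyzed one with 70% ethanol for an hour, and merely rinse the third. Wash all three times with sterile PBS and equilibrate in medium for an hour at 37°C. Include bare wells and cell-free gel blanks.

Compare blank-corrected cationic-to-neutral ratios, testing the charge-by-purification interaction by two-way ANOVA over independent runs. If the neutral wells rise to match the charged ones, charge is dispensable. Evidence across formats is lacking, so confirm cell numbers by imaging, recheck gel stiffness, and prolong soaking until neutral counts stop rising.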